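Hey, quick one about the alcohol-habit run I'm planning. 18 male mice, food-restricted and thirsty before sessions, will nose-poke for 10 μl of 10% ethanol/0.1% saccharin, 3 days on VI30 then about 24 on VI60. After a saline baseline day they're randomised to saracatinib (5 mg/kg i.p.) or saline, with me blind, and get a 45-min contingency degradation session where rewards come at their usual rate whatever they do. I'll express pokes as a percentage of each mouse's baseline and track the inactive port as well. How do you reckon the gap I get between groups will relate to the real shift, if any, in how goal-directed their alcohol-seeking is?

Let's total the intake first. VI60 gives at most about 45 rewards, or 0.45 mL, which is roughly 1.4 g/kg ethanol for a 25 g mouse. That could slow late poking through satiety or mild intoxication. But we deliver at the usual rate, so the load is about the same at baseline and in both groups, and largely cancels.

Next we ask whether there is time to notice the change. VI60 is already a loose contingency, but dozens of unearned rewards give a sensitive mouse a fair opportunity. If adjusting takes roughly ten minutes, the session average captures about 80% of the eventual drop.

Finally, saracatinib could reduce poking generally. To mimic a 30-point gap it would need to suppress activity or motivation by about a third, which seems unlikely at this modest dose. The inactive port offers a check, though a weak one if counts are low. A drugged session with the contingency intact would settle it.

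Provided we dose within a few hours of testing and match session lengths, we should expect the gap to track the real shift in direction and rough size, perhaps slightly diluted by the opening minutes. It measures control over seeking the sweetened ethanol, so claiming alcohol specificity would need a saccharin-only comparison.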